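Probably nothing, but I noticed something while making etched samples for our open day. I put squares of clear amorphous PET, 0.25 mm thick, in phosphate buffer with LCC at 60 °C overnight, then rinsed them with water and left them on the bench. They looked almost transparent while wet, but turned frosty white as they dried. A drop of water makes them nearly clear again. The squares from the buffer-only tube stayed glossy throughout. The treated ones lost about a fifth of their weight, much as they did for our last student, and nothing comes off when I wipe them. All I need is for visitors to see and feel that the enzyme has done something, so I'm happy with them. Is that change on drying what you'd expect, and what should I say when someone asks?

Yes, that's just what you'd expect. LCC eats into the surface unevenly, leaving microscopic pits. When these are full of air, they scatter light and the plastic looks white. Water has a refractive index much closer to that of PET, so filling the pits removes most of the scattering. Your glossy controls show that warm buffer alone didn't do it, and the clearing with water shows that the whiteness is at the surface. Together with the weight loss and nothing wiping off, that makes a convincing case for etching.

For visitors, I'd say: "This plastic is made of long chains, and the enzyme snips them into pieces small enough to dissolve. Overnight it removed about a fifth of this square, leaving tiny pits that scatter light like frosted glass. Water fills the pits, so you can see through it again. The dissolved building blocks can be collected and made into new plastic."

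If someone asks how much has gone, it averages about 25 micrometers from each face, or roughly a third of the width of a hair. If they ask whether a bottle would go the same way, explain that its chains are more tightly packed, so recyclers melt, rapidly cool and grind it first.

I'd make the water drop the centerpiece. Put a treated square and a control on black card, where the frosting shows best, and lay another treated square over a small picture for people to reveal with a wet paintbrush. Both faces are etched, so wetting both gives the clearest view, or you can stick clear tape on the back so that only the front needs water. The texture can be subtle under a fingertip, so invite people to draw a fingernail across each square.

Round off the corners and keep spares to rotate while the wet ones dry. Finger grease also fills the pits, so if the frosting fades during the day, wash with a little dish soap, rinse and air dry.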